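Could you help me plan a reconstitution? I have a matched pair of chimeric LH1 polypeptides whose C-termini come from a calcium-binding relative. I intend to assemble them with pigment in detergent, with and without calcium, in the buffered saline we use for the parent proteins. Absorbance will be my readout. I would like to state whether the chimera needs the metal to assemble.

A quick run in saline could label calcium essential when it merely helps. A weakly assembling chimera can lose its entire calcium-free signal at only about 0.06 M ionic strength, and the parent proteins' tolerance is no guarantee for yours.

Work near 0.02 M in Tris without added salt, since phosphate would precipitate calcium. Assemble your chimera with and without 5 mM CaCl₂, and repeat both with 45 mM NaCl. If calcium-free LH1 appears at low salt, call any calcium gain enhancement. If none appears, report only that you detected none at that ionic strength.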